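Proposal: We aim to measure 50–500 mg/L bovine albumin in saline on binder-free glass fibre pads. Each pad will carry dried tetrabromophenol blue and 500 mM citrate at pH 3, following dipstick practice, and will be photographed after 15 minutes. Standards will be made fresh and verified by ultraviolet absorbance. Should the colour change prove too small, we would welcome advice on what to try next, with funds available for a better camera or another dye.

Review: Faulty standards are the usual suspect for a weak signal, but yours will be independently verified.

Before spending anything, notice that the support is new while the formulation is inherited. With indicators dried on cellulose, the established acidity can be too low a pH for a good response, and generous buffering can depress it further. The mechanism is unknown. A rewetted deposit need not be at its stock solution's pH, but that possibility does not predict what any particular material will do.

Your pH 3 and 500 mM citrate are both inherited in this way. If the colour change disappoints, you could replace a sound camera or discard a suitable dye while leaving the real limitation in place. For glass fibre this is only a suspicion, and the optimum could lie elsewhere.

Make a buffer screen the first contingency. On filter paper, this dye can give a two- to threefold steeper calibration at pH 4 than at pH 3, even though the lower pH is favoured for a yellow blank. Dry 5–10 mM dye separately from 100–250 mM citrate, and calibrate in triplicate at pH 3, 4 and 5 in a single session, with filter paper alongside. If the shift carries over, the pads should also be steeper at pH 4. Then try citrate from 10 to 500 mM, recheck the pH after a large change, and select on red-channel slope, linear range and detection limit.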